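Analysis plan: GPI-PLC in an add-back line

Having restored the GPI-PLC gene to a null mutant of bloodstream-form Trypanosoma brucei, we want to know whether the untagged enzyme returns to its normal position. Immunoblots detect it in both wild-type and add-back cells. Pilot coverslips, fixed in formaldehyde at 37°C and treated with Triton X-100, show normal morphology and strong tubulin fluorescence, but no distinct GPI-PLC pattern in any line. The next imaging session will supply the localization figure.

A hasty reading would call the enzyme too scarce or diffuse to locate, when the antibody probably never reached it. Formaldehyde at 37°C seems to bind the variant surface glycoprotein coat into a cover that survives Triton. Tubulin staining cannot expose this failure.

All three lines will instead be chilled ahead of fixation. We will add five volumes of ice-cold PBS containing 10 mM glucose and 40 mM sucrose at pH 7.5, collect the cells at 4°C, and wash and resuspend them cold. They will then spend 10 minutes at 0°C with an equal volume of prechilled 6% paraformaldehyde, before washing, blocking and staining.

Normal localization will mean a patchy line along the flagellum beside the attachment zone, matching wild type and absent from the null. ISG-70 staining will confirm access beneath the coat. Since the effect has limited, qualitative support, we will image warm-fixed aliquots at identical settings to check it with our antibody. A separate fluorescent fusion will test whether cooling shifts the enzyme.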